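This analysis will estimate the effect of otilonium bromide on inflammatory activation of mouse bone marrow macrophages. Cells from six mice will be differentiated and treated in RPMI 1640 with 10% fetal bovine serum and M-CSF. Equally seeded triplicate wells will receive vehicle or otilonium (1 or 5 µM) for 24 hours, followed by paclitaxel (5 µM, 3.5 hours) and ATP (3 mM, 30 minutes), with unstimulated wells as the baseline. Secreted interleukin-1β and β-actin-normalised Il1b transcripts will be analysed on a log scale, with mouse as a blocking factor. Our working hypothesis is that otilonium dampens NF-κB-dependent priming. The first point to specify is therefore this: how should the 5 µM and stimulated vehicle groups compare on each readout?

Let's follow the additions in order. M-CSF, medium, plastic and matched solvent affect both groups alike. Otilonium, however, is a cationic amphiphile, so could it damage membranes and mimic suppression by killing cells? Detergent-like damage generally needs roughly tens of micromolar or more. We have 5 µM, with serum binding and adsorption to plastic lowering the free concentration, so major lysis is unlikely. Modest cell loss would also not explain lower Il1b per β-actin, and an LDH sample before ATP would check for it.

Next, paclitaxel stabilises microtubules, but can it prime without LPS? It activates mouse TLR4–MD-2, so we do have an NF-κB stimulus, although probably a weaker one. Three and a half hours allows Il1b transcription and precursor synthesis, with little time for mitotic toxicity.

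Finally, ATP opens P2X7 channels and triggers NLRP3-dependent release. It also permeabilises cells, which could cost us RNA, but over 30 minutes that should remove Il1b and β-actin transcripts broadly together.

If our hypothesis holds, we expect the 5 µM group to show both lower normalised Il1b and lower secreted interleukin-1β than stimulated vehicle, giving negative within-mouse log differences, probably with values still above baseline. The reductions need not match in size. Lower secretion with unchanged transcripts would instead point to a step after transcriptional priming.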